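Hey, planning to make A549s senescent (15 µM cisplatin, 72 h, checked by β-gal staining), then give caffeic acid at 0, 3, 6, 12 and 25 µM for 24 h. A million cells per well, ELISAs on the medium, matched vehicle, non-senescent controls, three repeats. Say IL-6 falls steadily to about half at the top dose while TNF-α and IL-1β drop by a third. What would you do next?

A steady dose response in IL-6, with two other cytokines moving the same way, would suggest that caffeic acid dampens the senescent secretory phenotype. That is plausible, since these cytokines share regulation by NF-κB. The vehicle wells cover the solvent, and the non-senescent wells tell you how much of the secretion came with senescence.

The alternative I'd weigh is that there are simply fewer cells secreting, because an ELISA on medium reports output per well. Slower growth can't explain much, as these cells are already largely arrested and the treatment lasts only a day. It would take killing, roughly a third of the cells early in the incubation to explain the smaller drops, and about half to explain IL-6. Caffeic acid at 25 µM is a mild exposure for A549s, which have strong antioxidant defences, and losses on that scale would be obvious under the microscope. Uniform cell loss also wouldn't readily explain IL-6 falling further than the others. So I'd take reduced secretion as the working interpretation, and record viable counts at harvest to express the results per cell.

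The useful question is then where it acts. If the transcripts fall along with the proteins, that points towards reduced inflammatory signalling. If they hold steady, you'd look at translation or release. IL-6 is the best lead readout, as it has the largest effect and is usually much more abundant in A549 medium than the other two.

I'd next run 0, 12 and 25 µM in senescent and non-senescent cells, measuring nuclear p65 within the first few hours and IL6, CXCL8, IL1B and TNF mRNA at about 6 and 24 h, with an IKK inhibitor as a positive control. Include p21 and EdU, with a washout arm, to test whether caffeic acid turns down the inflammatory programme while leaving the cells arrested.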